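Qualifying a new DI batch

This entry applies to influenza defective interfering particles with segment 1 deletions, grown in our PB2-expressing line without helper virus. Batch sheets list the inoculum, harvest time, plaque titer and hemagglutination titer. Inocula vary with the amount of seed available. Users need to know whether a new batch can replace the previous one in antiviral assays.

Our plaque assay uses cells that already make PB2, so it should also count particles with no DI segment, as does hemagglutination. These probably build up after very small inocula, leaving titers intact and suppression over tenfold weaker.

1. Screen 0.1 to 0.0001 PFU per cell in tenfold steps for each new seed or scale. Our default of 0.01 rests on limited evidence.
2. Harvest at each culture's plaque peak, because activity then fades.
3. Measure particle RNA by RT-qPCR across the deletion junction, and divide by the mean of segments 5 and 8. A reduced ratio with matching references flags likely loss. Use replicates, as variation can reach 40–50%.
4. Examine all segments by RT-PCR to detect new deletions. Clean bands do not prove retention in every particle.
5. Compare old and new batches in non-complementing cells challenged at 0.01, because strong challenges obscure weak batches. Read plaques on non-complementing cells to exclude defective progeny.
6. Accept batches on interference, backed by both RNA and titer, since abundant RNA alone does not guarantee potency.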